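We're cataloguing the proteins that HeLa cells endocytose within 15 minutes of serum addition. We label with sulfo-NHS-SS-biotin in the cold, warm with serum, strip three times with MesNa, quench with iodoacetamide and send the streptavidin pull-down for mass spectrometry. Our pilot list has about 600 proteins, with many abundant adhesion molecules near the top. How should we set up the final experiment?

Taken at face value, that list could credit stationary proteins with endocytosis. An abundant adhesion molecule can rank highly just because a little of its surface label escaped MesNa.

Start by measuring the residual fraction, r, in never-warmed, stripped cells relative to unstripped ones. Estimate uptake, f, from the additional signal after warming. Borrowed values won't do, since uptake varies and HeLa residuals lie anywhere from below 0.1% to around 2%. Background makes up r(1 − f)/[f + r(1 − f)] of the signal. At 4% uptake, those extremes mean roughly 2% or a third.

If your figure would change the list, follow the quench with 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes on ice, while the cells are intact. Give five washes before lysis so that none remains to bind internalized biotin. Outcomes differ among labs and the block has had little testing, so verify that it brings never-warmed cells to unlabeled levels without dimming internal staining.

Either way, run a matched never-warmed sample through mass spectrometry, subtract its area from each peptide, and set aside proteins barely above it.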